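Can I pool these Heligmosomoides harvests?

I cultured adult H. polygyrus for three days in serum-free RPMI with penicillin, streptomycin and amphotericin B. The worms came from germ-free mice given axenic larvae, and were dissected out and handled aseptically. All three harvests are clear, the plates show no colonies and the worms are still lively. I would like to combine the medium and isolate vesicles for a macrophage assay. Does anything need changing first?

Standard antibiotics backed by agar plates are the usual safeguard, and their weak spot is mycoplasma. When worms come out of a colonised intestine, these bacteria can come along, outlast the drugs and enter the vesicle fraction without ever showing on a plate. That is why abattoir Ascaris calls for ciprofloxacin in the washes and medium, plus a specific test on every harvest.

Your worms, however, grew from axenic larvae inside germ-free mice. Neither parasite nor host had a gut flora to pass on, and you kept the recovery aseptic. The source of that problem is missing, so there is no reason to repeat the culture with an extra antibiotic whose effects on your vesicles are unknown.

Go ahead with your isolation. On this first run, keep a portion from each day separate to confirm similar activity before you make pooling routine. Measure endotoxin in the finished preparation, since reagents can introduce it. On the macrophage plate, include vesicles alone, a vesicle-depleted fraction and worm-free medium taken through the same processing.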